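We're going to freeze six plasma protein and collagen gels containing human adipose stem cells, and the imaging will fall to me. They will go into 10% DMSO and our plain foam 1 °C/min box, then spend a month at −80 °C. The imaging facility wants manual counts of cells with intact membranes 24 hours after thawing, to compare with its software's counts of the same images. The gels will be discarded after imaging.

I should freeze these as planned and do the ordinary two-dye count at 24 hours. A next-day stain misleads when it is taken as evidence of recovery. Boxes with one rating can be about threefold apart in cooling time, and gels from the faster can stain just as well while secreting less and going on to lose more cells. Here, though, the facility only wants to know what is in the images, and the gels have no further use. Membrane integrity at that hour is exactly what the stain measures.

My steps will be these.

1. I'll hold the pieces in medium with 10% DMSO, inside the box, at about 5 °C for 20 minutes, and then transfer the box to −80 °C.
2. After the month, I'll thaw them to 37 °C, wash them in phosphate buffer and put each in 2 mL of medium. Staggering the thaws will let each reach the microscope on time.
3. At 24 hours, I'll stain with Hoechst 33342 to show every nucleus and TO-PRO-3 to show those in cells with damaged membranes. I'll image them unfixed.
4. I'll collect ten Z-stack fields per gel at positions chosen beforehand, keeping the acquisition settings constant.
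5. I'll count each nucleus once, even where it spans several slices, and use one rule for nuclei touching the edges. I'll finish before seeing the software's answers.
6. For every field, I'll subtract TO-PRO-3-positive nuclei from total nuclei to get the intact count. Dividing that by the total gives the intact fraction.
7. I'll save the counts under the same names as the image files, so that the facility can pair them.

Then I'll discard the gels and send over the stacks with a table headed "Cells with intact membranes 24 hours after thawing".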